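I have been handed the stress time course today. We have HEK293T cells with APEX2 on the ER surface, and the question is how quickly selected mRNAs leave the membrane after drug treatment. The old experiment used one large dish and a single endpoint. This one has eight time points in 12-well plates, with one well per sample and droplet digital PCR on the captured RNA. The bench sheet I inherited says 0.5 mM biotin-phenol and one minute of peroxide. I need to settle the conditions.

Most people would shrink the volumes and, if positive droplets were scarce, add more biotin-phenol. A protein blot would encourage that. But at 5 mM that probe tags considerably more off-target RNA, which could hide the departures I am looking for. Staying at 0.5 mM wastes my few cells, and digital PCR cannot count what the beads never caught.

I will use 5 mM biotin-aniline instead, which should improve capture without blurring location. It barely affects viability by itself, so I can load it at 37°C for the last 30 minutes before each time point. I will shorten the 1 mM peroxide pulse to 10 seconds, quench three times (10 mM ascorbate, 10 mM azide, 5 mM Trolox), and go straight to extraction, DNase and streptavidin. I also need cytosolic APEX2 wells treated identically.

The direct evidence on dose comes from the L242F variant, so I cannot assume my gain. I will pilot 0.5 and 5 mM biotin-aniline, normalize captured copies to input, and adopt 5 mM if ER transcript recovery improves while its ratio to XIST recovery holds.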